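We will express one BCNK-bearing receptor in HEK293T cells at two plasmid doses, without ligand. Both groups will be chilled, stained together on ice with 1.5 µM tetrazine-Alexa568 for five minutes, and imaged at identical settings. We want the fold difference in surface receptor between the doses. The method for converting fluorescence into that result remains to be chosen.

Dye uptake is the obvious concern, but the ice limits it.

Signal here stands in for molecules, and a conversion borrowed from another setting can distort such counts. Solution kinetics can predict half to complete labeling when live cells reach only about 20%. Reports vary, so anyone needing absolute numbers should check the fraction.

That error needs the fraction to survive into the answer. With the same site and staining, both groups should share it regardless of expression, and it cancels in a ratio. Ordinary intensities will do.

1. Image 15–40 cells per group below detector saturation.
2. Measure mean membrane intensity and subtract the background from cells without BCNK.
3. Divide one group's mean by the other's.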